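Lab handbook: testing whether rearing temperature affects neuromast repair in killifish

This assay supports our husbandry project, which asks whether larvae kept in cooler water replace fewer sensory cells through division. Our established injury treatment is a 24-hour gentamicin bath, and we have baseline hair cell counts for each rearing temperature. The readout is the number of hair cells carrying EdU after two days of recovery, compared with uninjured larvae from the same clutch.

1. **Add EdU when you add gentamicin, and leave both for 24 hours.** This step matters most. Precursors probably enter S phase while damage is still under way, so waiting until the rinse can leave repaired neuromasts with no more label than controls.
2. **Give uninjured siblings an identical EdU pulse.** Growing neuromasts make labeled hair cells even without damage.
3. **Rinse, and fix several larvae from each dish.** Their mean count tells you how many hair cells remained.
4. **Keep the others in plain medium for 48 hours.** Marked precursors need time to differentiate.
5. **Fix, stain and count labeled and total hair cells, averaging per larva.** If totals rebound without extra labeling, question the pulse timing first.
6. **On the first run at each temperature, include dishes labeled only after the rinse and across both periods.** Our default rests on limited zebrafish observations, and cooling may delay division into recovery. Adopt a window that captures the response at every temperature, or a delay could pass for a deficit.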